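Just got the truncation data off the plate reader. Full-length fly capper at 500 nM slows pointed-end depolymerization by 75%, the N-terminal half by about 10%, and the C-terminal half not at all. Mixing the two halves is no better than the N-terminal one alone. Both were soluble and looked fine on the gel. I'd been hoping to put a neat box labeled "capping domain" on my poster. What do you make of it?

It looks as though strong protection needs contacts in both halves, joined in one chain. Two weak sites can bind tightly when tethered, and mixing the pieces wouldn't restore that advantage. If your protein is tropomodulin-like, this fits well, since tropomodulin uses both its flexible N-terminal region and its C-terminal leucine-rich repeats to cap.

There are four readings worth separating:

- Most likely, each half binds too weakly to register at 500 nM. Titrate both to 10 or 20 µM alongside full-length protein, with matched buffer controls. Assuming a simple hyperbola and complete inhibition at saturation, your numbers imply half-maximal protection near 170 nM for full length and 4.5 µM for the N-terminal half, so real activity should become obvious. Run triplicates, because 10% could be noise.

- The cut may run through the functional region. Check the boundary against an AlphaFold model and an alignment, then make fragments that extend 30 to 50 residues past it, ending outside predicted structure. If one regains full potency, you have a candidate for your box.

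- One half may be misfolded, which solubility and a clean gel won't reveal. Gel filtration will catch aggregation, and CD will check for the expected structure. If either looks wrong, move the boundary or the tag.

- One half might still block subunit addition, which can take far less protein than slowing loss. To check, titrate all three constructs from low nanomolar upward in an elongation assay with barbed-end-capped seeds and 2 µM actin.

I'd do the titrations first, since each takes an afternoon with proteins you already have. For a tropomodulin relative, include tropomyosin-coated filaments, which can bring out much stronger activity in the N-terminal half. If both halves remain inactive, trim the full-length protein gradually from each end to find the smallest piece that works.

For the poster, leave the box off and draw the constructs as bars with their inhibition beside them, including the mixture. "Neither half is sufficient to efficiently slow pointed-end depolymerization" is a perfectly good result, with the 500 nM concentration stated underneath.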